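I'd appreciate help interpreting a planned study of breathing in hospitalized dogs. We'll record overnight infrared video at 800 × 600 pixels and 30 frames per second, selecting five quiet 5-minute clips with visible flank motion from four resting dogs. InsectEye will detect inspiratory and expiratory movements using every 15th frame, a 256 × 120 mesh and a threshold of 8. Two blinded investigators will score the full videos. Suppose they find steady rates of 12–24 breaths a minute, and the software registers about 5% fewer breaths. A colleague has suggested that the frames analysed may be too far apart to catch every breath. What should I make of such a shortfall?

Let's follow one breath from the flank to the count. At 12–24 breaths a minute it lasts 2.5–5 seconds, so the camera records it in 75–150 frames. Keeping every 15th gives us one image each half second, or five to ten per breath.

Could we lose the breath there? Sampling twice a second reaches its theoretical limit at 60 breaths a minute, well above our rates. Even if inspiration takes only a third of the fastest cycle, it lasts about 0.8 seconds and cannot fit between two analysed frames. Panting or rapid sniffing could slip through, but the investigators found steady, slow breathing in the full videos.

Next, the movement becomes a brightness change in the mesh, which must exceed the threshold of 8. Here a shallow breath, or a poorly contrasted patch of coat, can leave too little change even though a person sees the motion. We have 60–120 breaths per clip, so we need to lose only three to six this way, which is quite plausible. Closer frames would not necessarily help, because the flank moves less between them and the differences become smaller.

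Finally, the detected movements become a count, and a breath cut by the start or end of a clip may be left out. That costs roughly one breath per clip, or about 1%, so it could contribute but is unlikely to explain everything.

We should read the shortfall as a modest detection undercount, most likely from weak movements falling below threshold, with frame spacing adequate for these rates. To locate it, we can line up the software's events with the investigators' marks, inspect the missed breaths and see whether a slightly lower threshold recovers them without adding false events. The result is about 5% undercounting in quiet dogs with visible flanks at 12–24 breaths a minute.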